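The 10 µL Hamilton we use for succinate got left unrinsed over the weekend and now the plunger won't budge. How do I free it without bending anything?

Soak it in warm water and don't push. Dried succinate has almost certainly cemented the plunger, and it dissolves readily once water creeps into the gap.

1. Lay the syringe in deionized water at about 40 °C for 15 to 30 minutes, covering both the needle and the point where the plunger enters the barrel. If the needle is removable, take it off first and keep track of the little seal. Avoid very hot water, which can crack the glass.

2. Hold the plunger wire with your fingertips, right next to the barrel, and try a very slight twist followed by a straight pull. Pushing on the button is what buckles the wire, and pliers will score it.

3. If it moves at all, soak it again and work it a millimeter or two at a time with the needle underwater, so that each stroke draws water onto the crystals.

4. If it's still stuck, give it a minute or two in a beaker of water in an ultrasonic bath, keeping it from rattling against the glass. Failing that, stand it upright for a few hours with the needle tip in water and a drop at the top of the barrel, replenished as needed. This spares the needle cement a long immersion. Skip ethanol and acetone, since the salt dissolves poorly in them.

5. Once it's free, withdraw the plunger, wipe it with a wet lint-free tissue, and reinsert it wet. Flush ten to twenty times with water.

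Before using it again, check that it slides smoothly and that 10 µL of water weighs about 10 mg. If the plunger moves but nothing comes out, soak the needle again or use a cleaning wire, because forcing it can split the barrel.

If it stays seized, feels gritty or has a kink, replace the syringe. Steel plungers on the standard models are individually fitted, so borrowing one from another usually gives you a leak.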